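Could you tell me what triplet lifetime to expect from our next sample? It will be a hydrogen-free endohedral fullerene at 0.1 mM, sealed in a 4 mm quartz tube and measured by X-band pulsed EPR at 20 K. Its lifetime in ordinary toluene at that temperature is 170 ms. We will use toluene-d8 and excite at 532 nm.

Your reference value describes a very slow decay in a slightly different environment. Rates of competing decay routes add, so when the total is small, even a feeble route through the surroundings can be a large share of it.

Your total is about 6 s⁻¹, of which deuterating the glass could remove a little over 1 s⁻¹, probably because C–D vibrations accept electronic energy less readily than C–H vibrations. Assuming 170 ms would then leave more triplets alive at each flash than you intended.

Solvent deuteration alone can lengthen the lifetime of a hydrogen-free triplet, so plan on 220 to 240 ms. The evidence for that increase is narrow, and you should measure your own value. Flash at 0.5 Hz, follow the echo for at least 1.2 s, and fit the slow absorptive tail separately from the early loss of polarization.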